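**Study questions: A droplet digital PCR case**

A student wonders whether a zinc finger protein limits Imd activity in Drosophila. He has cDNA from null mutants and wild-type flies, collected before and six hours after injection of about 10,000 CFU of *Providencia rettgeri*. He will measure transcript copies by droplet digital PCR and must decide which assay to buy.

Measure *Attacin D*, comparing reference-normalized copies between infected mutants and infected wild type.

**1. Why not use Diptericin?**
After this challenge, Diptericins can entirely miss an inhibitor's absence, whereas *Attacin D* rises further.

**2. Would any other Imd target do?**
No. Shared Toll input can disguise the loss of a repressor of Relish-only transcription. Inputs vary by stimulus, so seek induction requiring *Relish* but not *spätzle*.

**3. Is this choice guaranteed to work?**
No, the evidence across labs is mixed. Check that infected *pirk* mutants show extra *Attacin D*.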